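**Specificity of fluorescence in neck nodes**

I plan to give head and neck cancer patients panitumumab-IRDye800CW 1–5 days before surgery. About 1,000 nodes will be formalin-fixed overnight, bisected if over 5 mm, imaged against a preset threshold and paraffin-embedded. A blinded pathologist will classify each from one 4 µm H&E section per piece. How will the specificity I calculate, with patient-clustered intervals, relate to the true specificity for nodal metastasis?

One 4 µm section samples roughly a thousandth of each piece's thickness, whereas fluorescence comes from much more of the tissue. A small metastasis outside that plane could therefore glow and be scored as a false positive, lowering your calculated specificity.

The size of that bias depends on how many H&E-negative nodes hide tumour, which is likely to be roughly 1–2%, since most dissected nodes are truly benign and large deposits are seldom missed. For illustration, suppose 900 nodes are negative and 90 of them fluoresce, giving 90% specificity. Even if 18 hid tumour and every one fluoresced, true specificity would be 810/882, or 91.8%. Missed deposits tend to be tiny and many would fall below threshold, so the real shift would be smaller. Most of those false positives would still be benign nodes containing tracer.

Your figure should be close to the true specificity, perhaps a point or so low, a gap probably smaller than your patient-clustered uncertainty. Report it as planned, naming routine H&E as the reference standard.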